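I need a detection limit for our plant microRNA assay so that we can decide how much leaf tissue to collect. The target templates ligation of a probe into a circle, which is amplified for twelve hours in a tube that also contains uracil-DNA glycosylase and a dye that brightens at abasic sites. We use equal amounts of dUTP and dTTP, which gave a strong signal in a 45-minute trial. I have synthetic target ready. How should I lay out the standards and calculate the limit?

Settle the nucleotide ratio before running standards, or you may base the harvest on a needlessly dim assay. Your trial ended during the first 100 minutes or so, when abundant dUTP looks best. Over twelve hours, less than about 2% is likely to give more light. This has not been established broadly, so test it with your probe.

At one modest target concentration, make dUTP 0, 0.5, 1, 2, 10 and 50% of an unchanging dUTP plus dTTP total. Monitor for twelve hours, deduct the dUTP-free signal, and compare the last readings. Include no-target tubes at each fraction, since background also affects detection. Add lower fractions if 0.5% leads, and confirm the leader alongside its neighbors.

With that mix, run a target dilution series in triplicate and at least ten no-target blanks, all read at twelve hours. Estimate the limit as 3.3 times the blank standard deviation divided by the slope of the low, linear range. Verify it in spiked leaf extract, then use your target recovery per milligram to choose a tissue mass comfortably above it.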